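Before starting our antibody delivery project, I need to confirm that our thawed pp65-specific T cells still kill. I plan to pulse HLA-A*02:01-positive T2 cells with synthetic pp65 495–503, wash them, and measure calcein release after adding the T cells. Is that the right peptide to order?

Yes, it is. Ending at the epitope becomes a problem when an antibody fusion's signal is meant to demonstrate cytosolic entry, since surface MHC-I can be loaded from outside. You are testing T cell function with free peptide, so loading from outside is just what you want, and no tail is needed. Pulse and wash the labeled targets as usual. Include unpulsed targets and wells for spontaneous and maximum release, then compare lysis across several effector to target ratios. Order 495–503 as planned.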